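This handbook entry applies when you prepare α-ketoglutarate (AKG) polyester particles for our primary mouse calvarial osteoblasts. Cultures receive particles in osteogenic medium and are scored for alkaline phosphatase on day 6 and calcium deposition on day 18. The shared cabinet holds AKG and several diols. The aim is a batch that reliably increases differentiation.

1. Take 1,8-octanediol, because cells engulf the particles and must tolerate the released diol. Decanediol, although attractive for slow release, gives particles that suppress differentiation and amplify macrophage inflammation.
2. Stir it 1:1 with AKG at 120 °C for 36 hours, under vacuum to remove water.
3. Favor small, more hydrophilic particles, which tend to be more osteogenic.
4. Confirm that both readouts exceed untreated, diol-only and size-matched PLGA controls, because the evidence is limited and free diol alone can look misleadingly safe.
5. Test macrophages with and without lipopolysaccharide, since amplification may appear only after stimulation.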